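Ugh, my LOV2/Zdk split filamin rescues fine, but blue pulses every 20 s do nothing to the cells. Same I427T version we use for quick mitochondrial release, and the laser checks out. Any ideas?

My bet is that I427T rebinds too quickly. It returns to its dark state within seconds, so the halves can spend most of each 20 s gap rebound. That matters more for filamin than for mitochondrial release, because halves held in the actin network may stay close enough to reconnect immediately.

I'd replace I427T with V416L, which rebinds slowly but, paired with Zdk2, still bears load in the dark. Check which Zdk you have, as others may not hold the same force. Reconfirm rescue in darkness and image at 514 or 561 nm, since 488 nm triggers release. Wild-type LOV2 or V416I reverses sooner, but may disconnect less reliably.

While you clone, try pulses every 1 to 2 s, or continuous dim blue light, for 10 to 15 minutes over the whole cell, starting near 3 mW/cm² at 458 nm. Give cells rescued with intact filamin, or ideally a light-insensitive LOV2 split, the same light to check for toxicity.

The quickest diagnostic is to image a red tag on the half without the actin-binding domain about twice a second around one pulse. Brief dispersal followed by return points to timing. If it never moves, even with V416L under continuous light, suspect poor switching in the fusion. Check that LOV2's C terminus is free, especially with Zdk1, which binds there, and run your mitochondrial construct alongside as a positive control.

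If the halves separate but the cells don't care, filamin B or residual filamin A may be covering, the readout may be slow, or the link may only matter under stress. Deplete what remains, or test during spreading or stretch. Light-mimicking LOV2 I539E is a useful last check: if that still rescues, changing the pulses is unlikely to help, and I'd move the split site.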